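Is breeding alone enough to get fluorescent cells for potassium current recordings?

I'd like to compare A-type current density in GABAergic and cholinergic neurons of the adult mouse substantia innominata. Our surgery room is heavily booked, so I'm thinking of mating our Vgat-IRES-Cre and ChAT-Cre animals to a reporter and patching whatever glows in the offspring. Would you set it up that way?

I would for the cholinergic half. ChAT-Cre crosses usually give about the same specificity as virus, though you should drop the occasional mouse with obvious off-target fluorescence.

The Vgat half needs your surgery slots. That cross can make most cholinergic neurons glow too, so their currents would end up in your GABAergic average. Injecting adults largely avoids this. It has been seen with ZsGreen in your region and the horizontal diagonal band, which is slim evidence, but I would plan around it.

Experience varies from lab to lab, so run a ChAT stain on your own animals at recording age. Use 40 µm sections through the substantia innominata and goat anti-ChAT (AB144) at 1:2,000 overnight. You should see few positives among viral Vgat cells and about 90% or more among ChAT-cross cells. If that cross falls short, go viral and stain again.

Set up the ChAT matings now. Give eight-week-old Vgat mice 30 nl of Cre-dependent AAV (serotype 10, about 1 × 10^12 genomes/ml) at piloted coordinates, and record four weeks later.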